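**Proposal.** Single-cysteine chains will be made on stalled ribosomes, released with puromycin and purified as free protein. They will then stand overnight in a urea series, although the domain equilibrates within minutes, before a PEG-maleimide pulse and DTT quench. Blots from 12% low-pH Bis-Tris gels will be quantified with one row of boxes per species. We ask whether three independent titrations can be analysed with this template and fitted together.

**Review.** Incomplete equilibration is the common objection to such titrations, but overnight is ample for this domain.

A shared template assumes that differently pretreated samples migrate alike, which SDS does not always ensure. With stalled complexes on these gels, prior exposure to intermediate urea concentrations can lower the peptidyl-tRNA band, so that fixed boxes miss signal or the dip is mistaken for unfolding or cleavage. Although unexplained, that shift requires attached tRNA, and RNase A digestion abolishes it.

These chains lose their tRNA at the puromycin step, before they meet any urea. They are free proteins, for which no such shift is expected.

The analysis can go ahead as written. Align the template to each blot, calculate labelled/(labelled + unlabelled) within the linear range, and fit the three titrations together, reporting the variation between them.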